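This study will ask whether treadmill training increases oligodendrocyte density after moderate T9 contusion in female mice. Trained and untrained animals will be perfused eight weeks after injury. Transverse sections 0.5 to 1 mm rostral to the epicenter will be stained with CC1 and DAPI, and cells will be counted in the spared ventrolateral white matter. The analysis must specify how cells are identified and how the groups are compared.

Oligodendrocytes will be identified by CC1. That marker gives a signal in grey matter neurons near the lesion one day after mouse contusion, and counts made there need independent confirmation. Our counts come from spared white matter at eight weeks. Neuronal cell bodies are nearly absent from that tissue, so they cannot inflate the result, and the standard analysis applies.

1. Slides will be coded so that the person outlining and counting does not know the group. Each staining batch will include both groups and the routine no-primary control.
2. The epicenter will be defined as the section with the least spared tissue. Sections will be taken at regular intervals through the stated rostral range, from a random start.
3. Spared ventrolateral white matter will be outlined with the help of an adjacent myelin-stained section. The same anatomical boundaries will be used in every animal.
4. Image stacks will be collected on a randomly placed grid within each outline, using fixed acquisition settings.
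5. A cell will be counted when CC1-positive cytoplasm surrounds a DAPI-stained nucleus that comes into focus within the counting depth and does not touch the frame's exclusion lines.
6. Density for each mouse will be the total cells counted divided by the total volume sampled. Spared white matter volume will be reported alongside it, since a change in tissue volume can alter density without altering cell number.
7. Sections will be excluded only for folds, tears or failed staining, and those decisions will be made before the code is broken.
8. Groups will be compared with Welch's t-test, with each mouse contributing one value. The difference in means will be given with its 95% confidence interval.

The outcome will be reported as oligodendrocyte density in spared white matter, with CC1 as the sole identifying marker.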